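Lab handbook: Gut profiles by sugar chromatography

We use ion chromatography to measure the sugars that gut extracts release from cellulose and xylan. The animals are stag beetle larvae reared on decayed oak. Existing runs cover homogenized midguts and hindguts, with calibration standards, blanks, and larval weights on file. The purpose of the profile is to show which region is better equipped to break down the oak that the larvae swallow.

Homogenizing intact regions is customary, but it includes wall enzymes that probably never reach the oak. Chromatography cannot distinguish their products.

1. Slit each fresh region, including the midgut's peritrophic membrane, because this sleeve encloses the food.
2. Rinse out fluid and particles without scraping, since most midgut activity can be in the tissue.
3. Extract contents and wall separately, including a detergent extraction of the pellets, because enzymes cling to wood.
4. Rank regions by contents activity per gram of larva, since including walls can reverse the order.
5. Report walls too, because evidence for reversal is limited and species differ.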